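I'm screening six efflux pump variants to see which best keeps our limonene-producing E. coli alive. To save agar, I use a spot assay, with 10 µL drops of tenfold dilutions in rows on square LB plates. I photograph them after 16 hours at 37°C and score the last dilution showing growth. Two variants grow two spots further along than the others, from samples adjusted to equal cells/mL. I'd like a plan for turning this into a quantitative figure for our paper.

The most valuable change is to follow each row until it stops gaining colonies. A spot that is bare at 16 hours may contain survivors still recovering from limonene production. Such delays can last days and may differ between pumps, so your photograph scores both how many cells survived and how soon they restarted. One of the four apparent losers could be your best survivor.

1. Grow at least three independent cultures per variant, plus a control with inactive limonene synthase. Harvest them at one culture age and measure total cells/mL by flow cytometry.
2. Spot the full series on nonselective LB, with several well-spaced drops per dilution. Add drops of sterile diluent as blanks. Spread full plates too if colonies tend to merge, since merged growth hides latecomers.
3. At 16 hours, count and mark the individual colonies in each drop.
4. Transfer the plates to room temperature and keep them from drying out. Inspect every spot daily, including the bare ones, and set aside at least five days.
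5. End the experiment after two successive daily inspections find nothing new for any variant.
6. Pool drops at a dilution where colonies remain distinct, aiming for 30–300 altogether. Then CFU/mL = pooled colonies / (number of drops × 0.01 mL × dilution as a fraction).
7. Divide by total cells/mL for your main panel, and show days to a stable count in another. The control should be near one CFU per cell, and the blanks should be empty.

Support for a five-day window is narrow and comes from fatty acid producers, so let your own counts set the duration. For each pump, work out what share of its final colonies was present at 16 hours. If the shares are similar, the quick assay is adequate for ranking these variants at this culture age. Otherwise, only the final counts belong in your survival comparison.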